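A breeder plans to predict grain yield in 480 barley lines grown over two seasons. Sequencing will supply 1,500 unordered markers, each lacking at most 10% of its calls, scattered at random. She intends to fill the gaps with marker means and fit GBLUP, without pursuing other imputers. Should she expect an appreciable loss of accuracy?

Substituting an average for unknown values makes individuals look more ordinary, and in a model that combines many variables the distortion can build up. When most calls are absent, multivariate imputation can predict traits better than means even though it recovers genotypes badly, probably by retaining weak evidence of kinship throughout the genome.

For that to matter, filled values must make up a large share of the data. Here at least nine calls in ten are observed at every marker, so the estimated relationships rest overwhelmingly on real genotypes. In cereal panels of this kind, means are adequate up to about 20% missing per marker, and she is comfortably inside that range.

She should expect little or no loss. She can fill each gap with its marker's mean and fit GBLUP as planned.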